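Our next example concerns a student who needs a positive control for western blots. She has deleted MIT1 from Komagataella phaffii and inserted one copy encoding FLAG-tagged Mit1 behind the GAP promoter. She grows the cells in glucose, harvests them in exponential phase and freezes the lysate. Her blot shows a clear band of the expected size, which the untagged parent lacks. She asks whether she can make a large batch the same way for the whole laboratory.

A band like this comes from whatever protein the cells contained at harvest, and hers were harvested from glucose. Had she needed them to live on methanol, we would worry. There, one GAP-driven copy falls below the induced native supply, target genes lag and growth slows, so we would adjust copy number and monitor formaldehyde. But her cells never face that demand. They only have to contain detectable tagged protein, and they do. She should scale up, freeze single-use aliquots and check one beside the untagged lysate.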